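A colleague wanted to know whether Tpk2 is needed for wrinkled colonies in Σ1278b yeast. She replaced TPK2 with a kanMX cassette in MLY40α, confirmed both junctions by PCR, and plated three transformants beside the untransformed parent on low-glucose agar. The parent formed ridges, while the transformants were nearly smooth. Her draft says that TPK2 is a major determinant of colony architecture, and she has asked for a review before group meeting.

MLY40α carries a RIM15 nonsense allele, 1216G>T, that its nominally congenic partner MLY41a lacks. The allele barely changes colonies alone, but it strongly enhances the otherwise weak effect of tpk2Δ. Her transformants should therefore be treated as double mutants. The parental control cannot expose the interaction, and agreement among transformants does not help, because all inherited the same background.

She should sequence RIM15 in both stocks, remake the deletion in verified RIM15⁺ MLY41a, and grow it beside that parent on yeast extract and peptone agar with 0.5% glucose. Scoring should be blind, on day six. She should expect most of the wrinkling to remain.

MATα colonies in this lineage are also somewhat less complex regardless of RIM15. To separate that smaller effect, she should cross the new knockout to a differently marked rim15Δ strain, dissect tetrads, and compare several segregants of all four genotypes within each mating type.

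For now, her draft can claim only that TPK2 matters for colony structure in a RIM15-defective background.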